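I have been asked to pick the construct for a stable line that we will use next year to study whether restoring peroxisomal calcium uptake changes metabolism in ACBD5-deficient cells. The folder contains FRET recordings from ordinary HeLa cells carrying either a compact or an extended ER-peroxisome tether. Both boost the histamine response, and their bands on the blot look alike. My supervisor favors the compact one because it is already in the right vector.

Next year's work needs a tether that substitutes for ACBD5, yet every cell in this folder still has ACBD5. Two constructs could both add to existing contacts while only one rescues their loss. If I choose wrongly, unchanged metabolism might just mean that I never restored uptake.

I'll therefore test both, plus a non-bridging control, under control and ACBD5 siRNA. The siRNA goes in 72 hours before imaging and the plasmids 24 hours before. After checking knockdown by blot and detachment by faster peroxisome movement, I'll give 100 µM histamine without external calcium. I want baselines and peaks too, since a lower start inflates the rise. My test is the construct-by-knockdown interaction, counting each independent transfection once.

Do the similar bands help? They can't tell me whether one linker leaves protein off target or pulls peroxisomes toward the nucleus. I'll measure both and compare cells with similar peroxisomal signal and placement.

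There is little evidence to predict a winner, so I'll pilot this, choose on rescue, and describe any advantage as belonging to the construct.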